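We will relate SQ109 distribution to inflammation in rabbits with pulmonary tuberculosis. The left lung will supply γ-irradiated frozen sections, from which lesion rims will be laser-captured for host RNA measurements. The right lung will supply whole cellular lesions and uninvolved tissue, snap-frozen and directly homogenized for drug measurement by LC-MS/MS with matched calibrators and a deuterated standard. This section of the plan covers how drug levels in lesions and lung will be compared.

The microdissected material is used only for RNA, and every drug value comes from a homogenate. Had SQ109 been assayed in the captured tissue, lesions would read roughly ten times below homogenates and lung roughly 2.5 times below, and each would need its own multiplier. Our drug samples bypass irradiation, sectioning and capture, so that mismatch does not enter the analysis. We will therefore divide lesion concentration by lung concentration within each rabbit and summarize the unscaled ratios by their geometric mean and confidence interval.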